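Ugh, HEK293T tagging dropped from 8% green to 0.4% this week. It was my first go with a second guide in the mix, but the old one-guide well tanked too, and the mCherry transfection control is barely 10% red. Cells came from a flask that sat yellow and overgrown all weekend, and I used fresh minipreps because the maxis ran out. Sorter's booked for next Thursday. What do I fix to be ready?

Your best bet is poor transfection, since the mCherry control is low and the one-guide well failed too. Healthy 293Ts should give 70% or more red, so there's no reason to blame the second guide yet.

I'd fix both suspects at once:

- The overgrown cells are likeliest, especially if the mCherry came from an old, good prep. Thaw a low-passage vial today or borrow a healthy culture. Give them two passages if time allows, keep them below 80 to 90% confluence, and transfect at about 70%.
- Minipreps can carry endotoxin, and RNA can inflate their NanoDrop readings. Start cultures tonight for endotoxin-free midis or maxis, then check the DNA on a gel and by Qubit if available.

To tell them apart, transfect mCherry from a miniprep and a trusted prep into both old and healthy cells, and look after 24 hours. About 500 ng per well of a 24-well plate is enough. If all four are poor, replace the transfection reagent and test for mycoplasma.

Don't let that test delay the real run. Aim to transfect five to seven days before the sort, using about 2.5 µg total DNA per well of a six-well plate. Make the original one-guide condition your main sample, with two guides alongside at the same total DNA and donor amounts. Include mCherry, plus untransfected and donor-only wells for gating. Two or three wells per editing condition should be plenty at 8%, and split them before the weekend.

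Check red the next day and green on an analyser by Tuesday. Even 1 to 2% is sortable if it's clearly above donor-only background, though I'd collect a bulk pool and clone later. If you can't transfect healthy cells by Monday, move the booking.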